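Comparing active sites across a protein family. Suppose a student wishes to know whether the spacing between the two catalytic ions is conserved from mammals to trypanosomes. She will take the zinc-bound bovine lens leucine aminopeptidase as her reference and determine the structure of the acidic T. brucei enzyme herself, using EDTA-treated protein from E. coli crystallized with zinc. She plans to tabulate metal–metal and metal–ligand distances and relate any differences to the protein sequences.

An element's anomalous scattering drops abruptly on the long-wavelength side of its absorption edge, which allows a bound ion to be tested in place. That matters here because the trypanosome enzyme can contain what is most likely manganese after this preparation. Distances attributed to sequence might then reflect a change of metal.

The student should first compare X-ray fluorescence from crystal and bathing solution, excited at 0.98 Å. Excess zinc with no other transition metal supports zinc at strong, suitably coordinated anomalous peaks. Failing that, she should collect at 0.98 and 1.305 Å from one crystal, spanning zinc's 1.283 Å edge, and calculate anomalous maps with separate Friedel mates, refined phases and equal cutoffs. Zinc dwindles to near a fifth, whereas manganese grows by about half. Other metals also grow, so the spectrum supplies the name.

Why manganese would be present is unresolved. It may come from the host and withstand EDTA, or the stripped protein may scavenge traces from reagents when free zinc is scarce. These measurements cannot separate the two explanations, and stronger chelation may not help. The procedure is the same under either one. She should refine the identified element and treat the comparison as like for like only where the metals match.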